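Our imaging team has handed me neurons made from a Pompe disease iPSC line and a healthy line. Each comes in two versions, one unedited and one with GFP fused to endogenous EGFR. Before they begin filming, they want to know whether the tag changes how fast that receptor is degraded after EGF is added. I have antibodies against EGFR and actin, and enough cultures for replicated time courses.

Do I need a second receptor? I would if I were judging whether these diseased neurons degrade receptors normally overall. Storage defects can be cargo-selective, leaving EGFR turnover intact while a receptor that enters through lipid rafts persists. But my comparison is tagged EGFR against untagged EGFR within each line. Nothing is being inferred about other cargo, so the ordinary time course answers the question.

I will bind EGF at 200 ng/mL for 15 minutes at 4°C, move the cells into ligand-free medium at 37°C, and collect at 0, 0.5, 4 and 24 hours. If the unedited healthy neurons show little loss, I will adjust the dose and timing first. After blotting both versions with the same EGFR antibody, I will divide each EGFR/actin ratio by its own baseline and multiply by 100.

If tagged and untagged curves agree within a margin we set beforehand, I can tell the team that the fusion is degraded like the native receptor and filming can start.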